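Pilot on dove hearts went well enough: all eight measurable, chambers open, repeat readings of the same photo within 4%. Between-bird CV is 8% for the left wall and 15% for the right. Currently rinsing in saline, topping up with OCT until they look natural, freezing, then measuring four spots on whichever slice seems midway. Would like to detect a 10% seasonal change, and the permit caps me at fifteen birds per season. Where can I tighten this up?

I'd standardise the filling first. Topping up until a heart looks natural lets distension set the wall thickness, especially in the compliant right ventricle, which may explain some of that 15%.

With fifteen birds per season, 80% power and a two-sided 5% test, you can detect about an 8.5% difference on the left but only 16% on the right. Detecting 10% needs a CV of roughly 9%.

- Relax the hearts consistently. Keep the time from death short and constant, and flush with cold saline containing about 30 mM KCl to favour arrest in diastole.
- Fill to a rule. Estimate stroke volume in mL as 0.175 × M^1.05, where M is heart mass in grams, and slowly inject half that into each ventricle with the outflow open. A full stroke volume can split the right wall during freezing, so aim only to outline the cavities. The best fraction is uncertain, so check a spare heart or two, reduce it if walls tear, and use the same fraction in both seasons.
- Define the level. Embed with the long axis perpendicular to the cutting face, and use the section count to reach halfway from the apex to the atrioventricular groove. Oblique cuts inflate thickness.
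- Replace the four spots with tracings. Divide each free wall's area by its midline length, treating trabeculae consistently and excluding the muscular right atrioventricular valve. Average three spaced sections, blind to season.
- Account for bird size. Include sex and tarsus or keel length as covariates, since body mass itself changes seasonally.

Before using more birds, retrace the pilot images and, if available, neighbouring levels. If the CV falls substantially, sampling was the problem. If thin right walls go with large cavities, suspect filling. Your 4% reading error contributes comparatively little.

Also weigh each blotted heart before filling, since mass is independent of distension. If the right wall stays near 15%, make the left wall your primary outcome and report the right with its confidence interval.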